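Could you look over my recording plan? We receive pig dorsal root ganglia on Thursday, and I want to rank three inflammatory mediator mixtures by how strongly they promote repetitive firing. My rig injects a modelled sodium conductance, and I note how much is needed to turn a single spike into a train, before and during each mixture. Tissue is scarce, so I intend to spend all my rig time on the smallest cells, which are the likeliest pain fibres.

Spend it mainly on medium–large cells. Small ones usually need so little added conductance that all three mixtures could look ineffective. Larger ones start higher and finish at a similar level, giving several times the signal. That pattern rests on few recordings, so first check it, and the size boundary, in pig.

Before and during each mixture, find the lowest conductance giving four or more spikes at rheobase, remeasuring rheobase as you go. Divide by capacitance. Rank mixtures by absolute drop, adjusting for baseline. Keep cells that reach zero, and avoid taking logarithms.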